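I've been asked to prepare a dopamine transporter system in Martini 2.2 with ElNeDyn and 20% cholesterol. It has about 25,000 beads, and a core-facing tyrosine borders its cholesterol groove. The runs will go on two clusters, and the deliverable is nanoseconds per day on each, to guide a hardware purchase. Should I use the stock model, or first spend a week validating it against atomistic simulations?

I recognise a setup in which the frame is fixed and the pieces forming the site are loose, so the site can deform unseen. That tyrosine could swing into the membrane and change cholesterol binding behind a normal backbone RMSD. For occupancies, I would check its orientation and restrain any artificial flip throughout production.

To mislead me, though, the flip must affect what I report, and I'm reporting speed. Whichever way the ring points, both machines handle the same beads and practically the same number of interactions.

I'll use the stock model, run identical inputs on both clusters, and time them after start-up and load balancing have settled.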